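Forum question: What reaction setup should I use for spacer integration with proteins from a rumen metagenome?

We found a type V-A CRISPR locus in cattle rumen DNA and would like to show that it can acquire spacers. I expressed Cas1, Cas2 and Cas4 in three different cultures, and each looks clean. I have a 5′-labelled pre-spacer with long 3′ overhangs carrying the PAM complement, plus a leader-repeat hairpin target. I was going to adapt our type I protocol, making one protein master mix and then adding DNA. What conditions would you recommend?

Best answer: Keep Cas4 out of that master mix and give it the DNA first. Cas1 activates Cas4 in some type I systems, but with separately purified type V-A proteins it can shut the nuclease off, even at a fivefold excess of Cas4. Your overhangs would stay too long to integrate, and a working locus would look dead.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Incubate about 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Nanomolar enzyme is unlikely to be enough.
3. Only then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and incubate for 30 minutes at 30 °C. The extra Cas2 favours full-site integration.
4. Stop with EDTA and proteinase K, and resolve half-site and full-site products by denaturing PAGE.

Tune step 2 with a titration and time course, looking for shortened DNA that persists. Cas4 digests from the 3′ end and can destroy the substrate, although the PAM complement stalls it. Aim for 27–29 nucleotides overall with overhangs of 4–6, since full-site integration fails with overhangs below 3.

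The evidence for this order is qualitative and comes from one system, so run Cas4-first, simultaneous and no-Cas4 reactions together. Check the integrase on a pre-trimmed substrate without Cas4. Compare Cas4 cleavage with and without Cas1 to tell inhibition from a dead preparation, and include a catalytic mutant to exclude contaminating nucleases. Sequence the junctions before claiming PAM removal or orientation.

Don't count on manganese, 37 °C or a plasmid target to rescue the master mix, as those are untested. If you want a single incubation, co-express and co-purify all three proteins.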